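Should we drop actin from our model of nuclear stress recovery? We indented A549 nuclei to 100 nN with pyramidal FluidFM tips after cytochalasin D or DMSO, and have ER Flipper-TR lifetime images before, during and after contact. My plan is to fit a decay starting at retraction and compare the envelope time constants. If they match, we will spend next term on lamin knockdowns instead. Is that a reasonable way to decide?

Matching fits would not rule actin out. Pulling a pyramid from a deep indentation appears to stress the cell anew, sending envelope and ER lifetimes above their held values. Your time constant would mix that response with recovery. Pyramids also spread load into the ER and can hide an actin effect that more local loading reveals.

First calculate, per cell and region, the first lifetime after retraction minus the last in contact. If it is positive, do not fit it as passive relaxation. Check it against drift in untouched cells and creep in cells kept indented equally long.

Then repeat drug and vehicle with sharpened cylinders of similar stiffness, using a 1 µm aperture and 50° bevel. With these, expect a level or slightly falling signal on retraction. Approach at 1 µm/s, fix hold time and retraction speed, and image at baseline, during the hold, immediately afterward and about five minutes later. Compare both the loading and withdrawal changes between treatments.

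The evidence is limited to one human cell line, so pilot this before committing next term.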